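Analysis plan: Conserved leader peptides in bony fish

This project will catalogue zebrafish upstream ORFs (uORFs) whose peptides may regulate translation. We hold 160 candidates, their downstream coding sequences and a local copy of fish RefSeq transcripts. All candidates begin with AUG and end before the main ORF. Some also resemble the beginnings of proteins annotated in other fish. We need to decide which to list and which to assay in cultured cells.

Rationale. We will judge candidates by how often they are fused to the main ORF. Excluding everything fused in distant species would risk losing real regulators, whose fused splice forms can make up about a quarter of homologous transcripts in plants.

Scoring. Each uORF will be a tBLASTx query, with an E-value limit of 2000 because the queries are short. Retained transcripts must also match the main ORF at an E-value under 0.1, in frame within their largest ORF. Hits are fused when the uORF match falls within that largest ORF in any frame, and separate otherwise. Given at least ten transcripts, the score is fused / (fused + separate).

Calibration. This step most affects what we keep. Before filtering, we will score established vertebrate regulatory uORFs with fish homologues against the same release. We will adopt the plant rule of setting aside scores of 0.3 or more only if it retains these controls, and adjust it otherwise. If controls are scarce, we will call the threshold provisional.

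Conservation. The same peptide region must be conserved in at least three orders, with median pairwise Ka/Ks under 0.5 using one sequence per order. This indicates constraint, which a protein's N-terminus could also show.

Curation. We will inspect protein databases and annotated isoforms, tolerating fusions in a few species. Survivors with widespread fusions, including those just under the threshold, will be marked ambiguous and remain eligible for assays.

Assays. Each native leader will be compared with a mutant frameshifted across the conserved region and returned to frame before the stop. Reporter activity will be normalized to a co-transfected control and divided by normalized reporter mRNA. An increase in the mutant supports sequence-dependent repression, while no change leaves conditional regulation possible.

Limits. The filter's error rates are unknown, and evidence near the plant threshold comes from one family. Passing does not prove function, and different isoforms may use a sequence in both roles.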